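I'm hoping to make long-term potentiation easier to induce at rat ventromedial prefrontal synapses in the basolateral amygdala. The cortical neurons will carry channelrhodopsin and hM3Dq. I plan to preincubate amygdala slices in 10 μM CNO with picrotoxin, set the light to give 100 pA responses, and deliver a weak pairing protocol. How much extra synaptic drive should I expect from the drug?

The only receptors your drug will find are on cut axons, and "extra" presumes that they behave like those on the soma. Effects don't automatically survive such a change of address, as transmitter output has its own controls, which Gq signaling can move either way.

You may get less drive. At this connection, terminal hM3Dq can take about a third off the evoked current. No mechanism is established, the evidence is modest, and experience differs between labs. Preincubating and then adjusting the light would hide any such loss, so you could conclude that increased release doesn't aid potentiation when release had never increased.

Before any pairing, watch the drug wash in at a fixed light intensity. Give two pulses 50 ms apart every 30 seconds, secure five stable minutes, then add CNO and average the last five. If the first current drops while the ratio of second to first climbs, suspect reduced release. Check that slices with channelrhodopsin alone show neither change, and keep CNO as your booster only if it enlarges the response.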